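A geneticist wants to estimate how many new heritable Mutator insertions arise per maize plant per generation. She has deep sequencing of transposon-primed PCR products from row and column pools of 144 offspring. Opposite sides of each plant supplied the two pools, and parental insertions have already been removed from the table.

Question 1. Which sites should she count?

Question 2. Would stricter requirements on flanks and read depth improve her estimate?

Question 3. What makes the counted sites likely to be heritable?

Answer 1. She should count sites above background in exactly one row and one column, using reads from either end, and divide by 144. Unrelated pools define background.

Answer 2. No, they would bias the rate downward. Junctions amplify so differently that many real insertions have few reads or lack one end entirely.

Answer 3. Recovery of a given insertion repeats across pools, so a germinal one should appear in both leaves, whereas a somatic one should reach only one. Progeny tests, including faint and one-ended calls, provide confirmation.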